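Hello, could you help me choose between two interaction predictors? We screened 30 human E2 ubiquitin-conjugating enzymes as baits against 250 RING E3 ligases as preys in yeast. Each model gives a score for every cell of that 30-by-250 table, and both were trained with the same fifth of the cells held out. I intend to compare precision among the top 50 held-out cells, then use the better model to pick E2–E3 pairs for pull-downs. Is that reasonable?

Yes. Pooled rankings mislead when proteins can be paired with themselves, because homodimers are comparatively common and can lift both held-out precision and bench confirmation without revealing partners. In that case you would count self-pairs and score them apart. Your rows are E2s and your columns are E3s, so every cell already joins two different proteins.

Proceed as planned. Rank the held-out cells, divide each model's top-50 hits by 50, and compare precision-recall curves too. Check the winner against a degree-product baseline, and include positive and random reference pairs in your pull-downs.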